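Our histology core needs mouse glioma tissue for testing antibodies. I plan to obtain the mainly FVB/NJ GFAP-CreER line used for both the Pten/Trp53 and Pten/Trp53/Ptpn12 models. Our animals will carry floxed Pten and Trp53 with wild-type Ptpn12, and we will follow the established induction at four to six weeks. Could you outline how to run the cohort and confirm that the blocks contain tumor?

Run it as a routine glioma cohort. This driver does reach rare skin endothelial cells, which give angiosarcoma when Ptpn12 is lost along with Pten and Trp53. That is why a new gene combination warrants searching reporter tissue for labeled vessels. Your animals retain Ptpn12, however, and you are repeating an established combination with the same line, background and induction age. It gives gliomas without vascular skin tumors, so you need no extra mapping.

Confirm the genotypes, give tamoxifen on the established schedule, and keep treated Cre-negative littermates for normal tissue. Weigh the mice regularly and watch for neurological signs. Feel for lumps during handling, since other subcutaneous tumors do develop in this cross.

At your approved endpoint, perform a necropsy and fix each brain in the way the core's antibodies require. Cut sections at several levels, stain with hematoxylin and eosin, and have a pathologist mark the glioma. Send the confirmed blocks to the core with matching control brains.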